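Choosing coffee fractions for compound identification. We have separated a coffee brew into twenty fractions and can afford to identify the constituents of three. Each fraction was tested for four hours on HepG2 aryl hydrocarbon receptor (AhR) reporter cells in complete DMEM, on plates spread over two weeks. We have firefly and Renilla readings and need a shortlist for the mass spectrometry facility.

Most people would send the three highest fold inductions. Those may just mark the days with the lowest background. Light-protected DMEM alone can drive this reporter hundreds of times above phosphate-buffered saline (PBS), and 10% fetal bovine serum damps that erratically. Retest before choosing.

1. Seed cells a day ahead in normal medium so that they attach.
2. Dilute fractions in warm PBS without calcium or magnesium, matching solvents. Pilot the doses, because toxicity and saturation obscure differences.
3. Include vehicle and a reference agonist, and run everything in triplicate with and without 10 µM CH-223191, since suppression supports AhR dependence.
4. Rinse away the medium to remove its stimulus, then apply 100 µL per well for four hours at 37°C.
5. Check attachment before lysis, since PBS loosens cells. Divide firefly/Renilla by the same-fluid vehicle mean.
6. Repeat in pure adult human serum, another low-background fluid, because the order can flip.
7. Shortlist reproducible leaders, noting the fluid, and confirm them by CYP1A1 mRNA. Treat close scores as ties, because fine ranking is unproven.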